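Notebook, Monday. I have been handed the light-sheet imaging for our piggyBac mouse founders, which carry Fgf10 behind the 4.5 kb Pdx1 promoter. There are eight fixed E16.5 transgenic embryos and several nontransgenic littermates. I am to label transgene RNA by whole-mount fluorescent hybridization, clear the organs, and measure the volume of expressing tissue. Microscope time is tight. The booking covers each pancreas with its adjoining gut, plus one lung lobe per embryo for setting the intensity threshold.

I should image every lung lobe as a likely expression site and set thresholds on nontransgenic littermates. Pdx1 is faintly active in early lung, and FGF10 seems to keep those cells around, so a threshold based on transgenic lung could erase real signal. About half the founders may have malformed lungs, though that figure is tentative. Because only one lobe may be involved, with expression in small clusters, I will scan all five through their full depth and log each separately, even if that means booking more time.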